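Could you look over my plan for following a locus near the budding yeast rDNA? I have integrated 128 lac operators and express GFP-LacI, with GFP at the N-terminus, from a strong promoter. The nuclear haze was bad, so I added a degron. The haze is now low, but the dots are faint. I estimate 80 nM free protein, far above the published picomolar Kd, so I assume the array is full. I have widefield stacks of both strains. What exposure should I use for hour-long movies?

Change the construct before the exposure, because your array may be mostly empty. Degradation can remove bound LacI and act as an extra off-rate:

Kd,app = (koff + kdeg)/kon.

The terms are the dissociation, degradation and association rate constants. LacI dissociates slowly, so a degron can dim spots tenfold or more at equal free concentration. When background shot noise dominates, tenfold dimmer spots need about a hundredfold longer exposure.

Above all, drop the degron and express stable protein from a weak promoter. Next, move GFP to the C-terminus, away from the DNA-binding domain, and use symmetric operators. Each can help severalfold. Nucleosome exclusion adds little and can wait.

Then measure binding, since even a good construct can bind far more weakly in cells than in vitro.

1. Image a range of expression levels with identical settings, including unlabelled cells for autofluorescence. Keep each variant separate.
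2. In each cell, integrate the background-subtracted spot and a surrounding nuclear ring.
3. Find the plateau where the spot stops brightening as background rises. Take it as N = 256 molecules, two per operator.
4. Calculate free concentration as C = N × (ring/plateau)/(ring area × depth of field × Avogadro's number), with the volume in litres.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), letting n vary. If every cell is saturated, report only an upper bound.
6. Make your movies at the lowest expression near saturation.

Check that the plateau scales with operator number and that your concentrations agree with tagged proteins of known abundance. A partly filled plateau inflates the estimated Kd.

The size of the penalty is known only roughly, and a degron might also hinder binding directly. Compare your two variants at matched background instead of calculating the loss from half-life.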